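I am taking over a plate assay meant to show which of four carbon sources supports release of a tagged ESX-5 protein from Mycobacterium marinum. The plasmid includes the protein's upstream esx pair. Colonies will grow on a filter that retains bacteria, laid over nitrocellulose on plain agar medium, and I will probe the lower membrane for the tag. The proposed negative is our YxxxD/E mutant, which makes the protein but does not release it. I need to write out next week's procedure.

The control deserves a moment's thought, because this gene arrangement is familiar. In M. marinum, an ESX-5 substrate with its own esx pair can stay extractable with Genapol after a motif mutation has stopped its release. If I were washing cells with detergent and measuring the wash, I would use a construct lacking the pair.

Here, though, the signal comes from the lower membrane. Protein has to leave the bacteria and pass through a filter to get there, and the cells are lifted away before any antibody washes. It makes no difference whether a motif mutant holds its protein on the surface or inside the envelope, since both pools leave with the colonies. A mutant that does not release protein is the right negative for this colony blot.

My procedure can therefore be the usual one.

1. I'll grow the intact and motif mutant strains and adjust them to the same density, so that the spots start alike.

2. I'll spot equal volumes of both onto each filter, with replicate filters for each carbon source. Every condition will then carry its own negative.

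3. Once colonies have grown, I'll move each filter onto nitrocellulose on a fresh plate of the same medium, marking the orientation so that I can match signals to colonies.

4. I'll incubate all plates for the same period, photograph the colonies to record their size, and lift off the upper filters.

5. I'll block the nitrocellulose, probe for the tag, wash, and develop all membranes together at an unsaturated exposure.

6. I'll subtract the mutant's background from the intact strain's signal on each membrane, then compare carbon sources with colony growth taken into account.

The two existing strains cover the job. I'll start both on Monday, with the motif mutant as the negative on every plate.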